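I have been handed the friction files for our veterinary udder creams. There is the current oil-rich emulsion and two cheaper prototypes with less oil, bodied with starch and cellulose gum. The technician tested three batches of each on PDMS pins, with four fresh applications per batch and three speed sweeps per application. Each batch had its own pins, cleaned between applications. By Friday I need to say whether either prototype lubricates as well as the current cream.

My instinct is to throw away the opening sweep and average the other two. But the cream stayed in the contact throughout, so by sweep 2 it had already been worked. A starch-and-gum cream might drag at first and loosen later, while the rich one lubricates straight away. I could end up approving a prototype because I had deleted the only sweep in which it did badly.

So sweep 1 stays, and sweep number becomes a grouping column. That is the decision I most need to get right.

First I will check the logs for identical loads, temperatures, rests and speed ranges, since matching sweep numbers should mean matching histories. Then, for each cream, speed and sweep, I will sum the four applications in a batch and divide by four, noting their standard deviation. The mean and spread of the three batch means will support my claims about formulas.

I want three panels with log speed along the bottom, running from barely disturbed cream to well-rubbed cream. I will compare formulas inside each panel. I must not crop the slow end, because the boundary peak could reveal differences that vanish around the friction minimum.

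To put a number on the change, I will calculate (first peak − third peak)/first peak for every application and see whether the prototypes lose a larger share.

Could it simply be the rubber bedding in? The reused pins let me check. If only the first application on each set shows a drop, I will suspect conditioning, and I can discard sweep 1 if that explains it entirely. If every application starts high again, lasting wear is not the answer, and unequal drops among creams would point further toward the samples. I will combine sweeps only if they match within replicate scatter for all three creams.

I am borrowing this reasoning from food emulsions, so our curves must show whether it applies. If handling scores arrive, I will correlate them with each sweep at each speed and confirm any pattern on new formulas. Friday's report will give separate verdicts for fresh and worked cream.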